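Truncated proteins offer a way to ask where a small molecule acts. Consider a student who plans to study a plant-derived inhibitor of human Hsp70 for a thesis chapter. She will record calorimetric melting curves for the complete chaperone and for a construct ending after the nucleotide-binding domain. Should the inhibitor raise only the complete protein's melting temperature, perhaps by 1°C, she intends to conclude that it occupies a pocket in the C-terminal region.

That conclusion needs more evidence, because the detergent CHAPS produces the same small, domain-dependent rise in Hsp70. Laboratories do not all obtain the same result, so she should check its size and direction with her own constructs.

Each protein, at 7.5 µM in matched buffer containing 1% DMSO, is melted in triplicate with vehicle and separately with inhibitor, a known ligand and CHAPS, each at 100 µM. Shifts are measured from that protein's vehicle value. If detergent and inhibitor behave alike, the location stays open and the inhibitor is still worth studying. If the detergent is inert or destabilizing, the C-terminal region remains a candidate.

Both outcomes lead to a binding experiment. She can titrate each construct by isothermal titration calorimetry, subtracting dilution heats and using the known ligand as a positive control. Saturable binding that requires the C-terminal region, or a structure of the complex, would justify the assignment. Without either, her chapter should report the stabilization and state that the site is unknown.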